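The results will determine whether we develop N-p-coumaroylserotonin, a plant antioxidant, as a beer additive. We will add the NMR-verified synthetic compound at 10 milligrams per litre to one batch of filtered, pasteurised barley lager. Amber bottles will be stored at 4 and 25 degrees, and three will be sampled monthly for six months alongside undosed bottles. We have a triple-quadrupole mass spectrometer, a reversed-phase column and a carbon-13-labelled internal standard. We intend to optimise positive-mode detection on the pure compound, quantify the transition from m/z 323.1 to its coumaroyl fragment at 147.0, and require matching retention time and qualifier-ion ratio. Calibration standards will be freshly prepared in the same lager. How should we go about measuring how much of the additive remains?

Ten milligrams per litre of a compound weighing 322 grams per mole is about 31 micromolar, far above a triple quadrupole's detection limit. Even after a routine hundredfold dilution into the working range, one percent remaining would give a measurable microgram per litre. Beer can suppress ionisation, but the carbon-13 standard should coelute and be suppressed equally, so the ratio survives. Fresh calibration in the same lager covers that further.

I next wonder whether something else could be counted as the additive. The 147 fragment is common to coumaroyl compounds, and barley contains related phenolic amides. An interferent would nevertheless need the same precursor mass, retention time and qualifier ratio. Anything native to the beer that met all three would also appear in the undosed bottles, making it visible as background.

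The coumaroyl double bond can switch from trans to cis without changing mass, which deserves more thought. That conversion is driven mainly by ultraviolet light, most of which amber glass blocks. The two shapes also generally separate on a reversed-phase column, so any cis product should appear as a second peak and fail the retention requirement. I see little chance of it silently inflating the result.

Finally, an antioxidant may oxidise, couple to itself or bind to haze. Oxidation and coupling change the mass, so those products would properly count as loss. A weakly bound dimer might fall apart in the source, but a covalent one would ordinarily elute elsewhere. Material that settles out is likewise no longer available in the drink. Filtration and pasteurisation leave little scope for yeast uptake or metabolism, and comparing the two temperatures will show how much warmth accelerates whatever loss occurs.

I would measure it exactly as you intend, reading the analyte-to-standard ratio against the fresh lager calibration and expressing each month's concentration as a fraction of the starting value. I am confident this will show how much intact additive remains in this lager.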